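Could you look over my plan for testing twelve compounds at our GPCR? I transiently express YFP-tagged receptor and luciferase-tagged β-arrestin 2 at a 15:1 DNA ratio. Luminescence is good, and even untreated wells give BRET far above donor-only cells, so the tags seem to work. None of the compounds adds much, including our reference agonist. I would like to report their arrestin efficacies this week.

Reporting now could label effective agonists as inactive. If your receptor activates spontaneously, expressing so much of it can engage most of the available arrestin before dosing. Your high untreated signal and weak reference response both point that way.

First, fix arrestin DNA at a low amount that gives dependable counts. Dilute receptor DNA across a thousandfold range, reaching about 1:100 receptor to arrestin, and equalize total DNA with empty vector. A narrow series may never leave saturation.

Next, test vehicle, saturating reference agonist and an inverse agonist at every dilution. Divide acceptor emission by donor emission, then subtract the vehicle ratio from each ligand ratio. Track the baseline as vehicle minus donor-only, and check that donor output stays level.

Read the two ligands together. Excess active receptor gives a clear inverse agonist decrease with little agonist increase. Dilution should lower the baseline and reverse that pattern. Retest your compounds at the dose with the largest repeatable increase, keeping high expression for inverse agonist curves. This behavior varies between receptors, so let the titration confirm the diagnosis.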